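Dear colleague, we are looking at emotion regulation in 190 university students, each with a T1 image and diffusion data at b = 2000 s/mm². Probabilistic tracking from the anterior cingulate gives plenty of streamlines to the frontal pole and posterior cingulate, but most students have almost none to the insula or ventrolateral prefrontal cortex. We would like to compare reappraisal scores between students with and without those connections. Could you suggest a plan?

Hold off on grouping them, because those absences may be tracking failures. Strong anterior–posterior bundles can capture streamlines that should cross deep frontal white matter laterally. Confirm that such orientations dominate there, then align your students and sample their orientation distributions along shared directions. Within that region, calculate F′(v,d) = F(v,d)/SD(v,d), where F is amplitude at voxel v in direction d, and SD is taken across students. This promotes small, consistent signals. Repeat the same tracking, compare routes with macaque tracing, and present both results. Support is preliminary, with no testing on multi-tissue deconvolution.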